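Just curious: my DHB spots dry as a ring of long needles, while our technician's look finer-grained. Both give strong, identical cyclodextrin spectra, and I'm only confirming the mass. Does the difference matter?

No, the difference doesn't matter for confirming a mass. A ring of long needles is the classic way for DHB to dry, and strong, identical spectra tell you that both preparations are working.

Crystal size mostly reflects how the drop dried. A larger or more watery drop evaporates slowly and grows long needles inward from the rim, while a smaller drop, more organic solvent or moving air gives finer grains. Your technician probably differs from you in one of those small habits.

Finer crystals give a more even signal from shot to shot, which helps with automated acquisition or comparing intensities. With needles, you may just have to move the laser around the rim to find a good patch. If you ever want finer spots, any of these should help:

- Spot about 0.5 µL and dry it under a gentle stream of air or a mild vacuum.
- Redissolve the dried spot with about 0.2 to 0.5 µL of ethanol, so that it recrystallizes quickly.
- Borrow the technician's matrix solution, which will also show whether the difference comes from the recipe or the handling.

For your cyclodextrin checks, carry on as you are.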